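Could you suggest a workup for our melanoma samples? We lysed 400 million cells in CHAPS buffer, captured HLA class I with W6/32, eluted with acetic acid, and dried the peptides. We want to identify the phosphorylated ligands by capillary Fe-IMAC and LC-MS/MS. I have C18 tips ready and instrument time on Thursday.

Use a hydrophilic interaction (HILIC) tip, because C18 can lose hydrophilic peptides while carrying over ion-suppressing detergent and polymers.

First digest co-purified DNA, which clogs capillaries, with 5 U Benzonase in 100 µL of 20 mM Tris (pH 8)/2 mM MgCl₂ for one hour at 37 °C. Dry, then load onto conditioned polyhydroxyethyl aspartamide in 90% acetonitrile/20 mM ammonium formate (pH 3). Wash with that solvent and elute twice with 50% acetonitrile/0.2% acetic acid. Before IMAC, dry thoroughly and esterify twice in anhydrous 3 M methanolic HCl in a hood, allowing only 15 minutes per round to limit side products.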